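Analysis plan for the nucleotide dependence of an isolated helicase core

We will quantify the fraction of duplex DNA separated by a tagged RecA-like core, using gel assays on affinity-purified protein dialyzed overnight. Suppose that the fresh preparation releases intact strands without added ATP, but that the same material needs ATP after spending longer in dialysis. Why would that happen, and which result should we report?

This change occurs in vitro with the thioredoxin-tagged core of Wildcat Gp80, whose early activity can rival ATP-driven unwinding by the whole protein. The most likely cause is nucleotide that survives purification, but the mechanism is unsettled. Residual ATP could power the reaction, or bound ADP or short nucleic acid could hold the core in a form that melts DNA passively. Each possibility calls for further dialysis, so we will not classify the enzyme from its first assay.

For our core, we will dialyze half the sample against fresh buffer while storing the remainder at the same temperature. An A260/A280 change from approximately 1 to approximately 0.6 will serve only as a guide to progress. After confirming recovery by 12% SDS-PAGE, we will compare equal protein concentrations with and without 4 mM ATP.

Dependence in both halves will mean that storage sufficed and either can be used. Dependence in the redialyzed half alone will demonstrate the effect without revealing what was removed. In that event, we will analyze that half and report that unwinding required ATP after extended dialysis.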